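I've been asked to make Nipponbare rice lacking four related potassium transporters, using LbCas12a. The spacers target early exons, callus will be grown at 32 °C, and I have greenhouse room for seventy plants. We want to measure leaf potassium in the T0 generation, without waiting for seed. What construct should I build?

My instinct is to draw the shortest thing that ought to work, letting one versatile component cover two jobs. But that treats being able to do a job as proof of doing it well enough in the finished system. When success requires many events together, even a modest shortfall in each leaves few complete successes.

The versatile component is Cas12a, which cuts up its own guide array, and the events are eight allele knockouts. If I lean on that ability and editing falls short, I'll have plenty of mutants, but most will keep a transporter that could mask the phenotype.

Reasoning won't pick the layout, so I need what is known in rice. A compact array with only terminal ribozymes can leave just a minority of lines fully biallelic, even with its own strong promoter. Individual ribozymes don't suffice either if the guides share the nuclease's transcript. Editing approaches completion when both features are present, for reasons not established.

So the nuclease gets one strong Pol II promoter, and the guides get a separate maize ubiquitin cassette. Each crRNA goes between a hammerhead and an HDV ribozyme, with the four units joined by Golden Gate. Since labs disagree on this ranking, I'll raise 30 independent lines beside 30 with a compact array of the same spacers, and compare the fractions biallelic everywhere by amplicon sequencing.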